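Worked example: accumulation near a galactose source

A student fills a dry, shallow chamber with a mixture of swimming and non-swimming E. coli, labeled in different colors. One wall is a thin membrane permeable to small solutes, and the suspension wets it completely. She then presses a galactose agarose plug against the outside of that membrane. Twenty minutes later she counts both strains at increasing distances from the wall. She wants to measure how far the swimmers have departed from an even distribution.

Use the non-swimmers as the flat reference. Scale each strain's density to its distant plateau, then divide the swimmer value by the non-swimmer value in each distance band. Values above one indicate accumulation.

This reference can fail when cells are loaded around an existing gel, which probably retains a cell-free liquid layer that only swimmers cross quickly. Here the suspension reached the wall before the source arrived, and the plug stayed outside, so no such layer was trapped. The ordinary ratio answers her question.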